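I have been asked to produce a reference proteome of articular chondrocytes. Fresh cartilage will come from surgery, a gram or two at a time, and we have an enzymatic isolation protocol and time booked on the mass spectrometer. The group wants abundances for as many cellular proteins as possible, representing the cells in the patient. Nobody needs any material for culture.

What will the cells be doing while the matrix dissolves? If alive, they will be adapting, making stress proteins and losing others. I could hurry and block translation, but degradation would continue and drain the short-lived proteins. Since I have no use for viability, I can stop the cells at the outset.

I will put fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C and rinse them in PBS. Only then will they see enzymes: an hour of 0.1% pronase and a night of 0.1% type I collagenase, both at 37°C. Crosslinking this mild still permits cell release, and SDS lysis with S-Trap processing should give me roughly 7,000 quantifiable proteins by LC-MS/MS.

For the first few donors, I will leave half the tissue unfixed until after isolation. Early fixation should preserve BNIP3 and CDKN1C while keeping HMOX1, NOS2 and MMP3 low. Otherwise, I will fix sooner and cut smaller. I will call the reference approximate, because agreement with undigested tissue is unverified at the protein level and proteases may clip surface proteins.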